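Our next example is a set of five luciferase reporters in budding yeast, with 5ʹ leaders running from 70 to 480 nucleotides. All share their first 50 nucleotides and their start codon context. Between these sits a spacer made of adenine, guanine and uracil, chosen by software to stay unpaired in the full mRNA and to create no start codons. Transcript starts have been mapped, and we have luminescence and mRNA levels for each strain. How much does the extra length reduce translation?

A hasty answer based on luminescence alone would mistake differences in mRNA abundance for differences in translation. So divide each culture's background-corrected luminescence by its reporter mRNA level, scale to the shortest leader, and plot against length.

Can we read that curve directly? There are designs for which we could not. Software that avoids base pairing can fill a leader with short cytosine-rich motifs that repress initiation. Longer leaders then carry more copies, and length takes the blame. Shortening from the cap end adds trouble, because it may change ribosome recruitment.

But look at what these spacers are made of. They contain no cytosine, so lengthening them cannot pile up those motifs. The cap end is also identical throughout. We have no reason to rebuild the series.

Go ahead and fit the trend, using independent transformants to estimate uncertainty. Report the ratio between the longest and shortest leaders as the cost of adding this spacer, in this reporter, under these growth conditions.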